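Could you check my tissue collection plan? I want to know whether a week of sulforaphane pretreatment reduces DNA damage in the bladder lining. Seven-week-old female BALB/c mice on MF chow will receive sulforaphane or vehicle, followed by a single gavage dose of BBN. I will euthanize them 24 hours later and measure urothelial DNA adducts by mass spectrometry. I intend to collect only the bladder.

Keep the interval from dose to harvest the same for every mouse, because adduct levels change as damage forms and is repaired. Stagger the dosing to match your dissection speed, and alternate between groups.

Collecting only the bladder is fine. It becomes a mistake when BALB/c females on MF chow drink BBN for around four months and the endpoint is cancer. In Japan SLC stock at least, most of those cancers arise in the renal pelvis or ureter, so both upper tracts need sectioning. Your mice are killed one day after one dose, long before a tumor could form, and your question concerns damage in the bladder itself.

Randomize the animals and feed both groups the same chow. Isolate the urothelium the same way each time, freeze it promptly, and include a few mice without BBN to establish background. Run coded samples with an internal standard and normalize adducts to the amount of DNA analyzed. Go ahead with these females and your bladder-only collection.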